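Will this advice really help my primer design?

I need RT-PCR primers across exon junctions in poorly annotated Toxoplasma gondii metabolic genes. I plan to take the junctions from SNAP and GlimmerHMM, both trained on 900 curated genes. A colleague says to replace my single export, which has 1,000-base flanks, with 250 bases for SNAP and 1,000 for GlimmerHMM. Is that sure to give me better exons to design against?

Yes, the improvement is established for SNAP in T. gondii at your training size. Keeping the long flanks costs it up to about ten points of exon sensitivity and specificity, so you would miss more real exons and design against more false ones. GlimmerHMM's exon calls barely respond, and 1,000 bases suits it. Better predictions won't guarantee any particular primer, because SNAP still gets more than half of exons wrong with short flanks. Make both exports as your colleague suggests, retrain, and check your chosen junctions against transcript reads before ordering.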